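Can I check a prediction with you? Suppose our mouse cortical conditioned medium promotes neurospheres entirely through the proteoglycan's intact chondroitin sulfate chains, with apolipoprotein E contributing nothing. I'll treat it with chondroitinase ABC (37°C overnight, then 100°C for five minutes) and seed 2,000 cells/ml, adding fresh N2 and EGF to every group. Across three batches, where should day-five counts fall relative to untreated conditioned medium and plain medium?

Your overnight digestion should cut the chondroitin sulfate chains mostly into disaccharides. These stay in the medium alongside the core protein, but if activity requires intact chains, neither can replace them. Surviving chains could preserve some activity, although adequate enzyme overnight should leave few.

The enzyme could also carry over and attack the cells' own proteoglycans, pushing counts below baseline. Five minutes at 100°C should inactivate it, so that is unlikely. Boiling will also denature other proteins, but you replace N2 and EGF, and on your assumption no other conditioned component contributes. Such brief heating should leave most nutrients intact, provided you prevent evaporation and let the pH re-equilibrate.

I would therefore expect day-five counts in all three batches to fall well below untreated conditioned medium and land at about the plain-medium level. That outcome alone would not prove your assumption, because a heat-sensitive factor such as a protein could give the same pattern. Include conditioned medium incubated and boiled without enzyme, which should retain most of its activity if the heat-stable chains suffice, and plain medium given the full enzyme and heat treatment, which should stay at baseline.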